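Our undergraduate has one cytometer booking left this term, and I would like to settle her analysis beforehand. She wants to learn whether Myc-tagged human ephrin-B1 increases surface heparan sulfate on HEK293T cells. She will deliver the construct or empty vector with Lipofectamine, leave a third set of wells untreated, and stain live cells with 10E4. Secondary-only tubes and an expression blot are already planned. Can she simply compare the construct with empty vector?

Yes, she can. That comparison misleads when the DNA is delivered with polyethylenimine (PEI), which lowers surface heparan sulfate staining in HEK293T cells and lets a protein beat its control without exceeding normal. Her cells receive Lipofectamine and never meet PEI, so the problem does not arise.

Keep the experiment as designed. Have her gate on viable cells, subtract the secondary-only background, and compare median fluorescence between the construct and empty vector. She should report a reproducible rise as increased surface staining, and matching signals as no detectable increase.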